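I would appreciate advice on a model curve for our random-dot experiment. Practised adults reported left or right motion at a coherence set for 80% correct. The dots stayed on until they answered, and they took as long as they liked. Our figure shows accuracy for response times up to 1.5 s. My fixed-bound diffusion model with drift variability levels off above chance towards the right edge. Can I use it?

Yes. Accuracy can sink to chance when people learn a response deadline and lower their evidence requirement to meet it, although reports of that are mixed. Your participants set their own pace. The 1.5 s limit exists only on your figure, so it cannot have influenced them.

Fit the model to the full response-time distributions as usual, then display the portion up to 1.5 s. A mild decline that flattens above chance is what drift variability predicts. Overlay observed accuracy and check the correct and error response-time quantiles to confirm the fit.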